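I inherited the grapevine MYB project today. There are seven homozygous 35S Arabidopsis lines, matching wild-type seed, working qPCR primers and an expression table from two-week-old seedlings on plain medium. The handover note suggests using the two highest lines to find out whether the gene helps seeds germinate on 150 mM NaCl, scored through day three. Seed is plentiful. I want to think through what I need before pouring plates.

What I lack is expression in seeds sitting on salt. The table can't supply that, since stress can change both 35S activity and RNA lifetime. If the message disappears during germination, I could write off a gene that works. My choice of lines has to rest on stressed samples.

1. I'll sow all seven and wild type on 0 and 150 mM NaCl, with at least three independent pools for each, and collect RNA between 48 and 72 hours.
2. Salt delays development, so I'll also compare seedlings of the same stage after 24 hours of salt or mock treatment.
3. Once I know my references hold steady, I'll calculate ΔCt = Ct(MYB) − mean Ct(references).
4. Retention is 2^−(stressed ΔCt − unstressed ΔCt). Near one is reassuring, and I'll only believe a decline that exceeds the spread among pools.
5. I'll order the lines by stressed ΔCt, take the lowest, and put retention beside every germination score.

If one line alone declines, I'll suspect its insertion and substitute another. If independent lines decline together, the construct is implicated, and a lack of tolerance settles nothing.

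In that case I'll test an unrelated reporter with the identical promoter and terminator. Should it stay level, I'll search my transcript for complementarity to stress-induced Arabidopsis microRNAs, including ones with no known MYB targets. I'd disrupt candidate sites with synonymous changes and make new lines. Then I'd grow native, recoded and wild-type seed together on both media, checking that the recoded transcript persists and whether likely downstream genes and germination follow its level.

The support for this is slim, and my gene may be perfectly stable, so recoding waits for an observed drop. Even a rescue wouldn't prove microRNA cleavage, because new codons and insertion sites can change expression in other ways. And if my lines germinate worse than wild type, transcript loss alone won't explain it.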